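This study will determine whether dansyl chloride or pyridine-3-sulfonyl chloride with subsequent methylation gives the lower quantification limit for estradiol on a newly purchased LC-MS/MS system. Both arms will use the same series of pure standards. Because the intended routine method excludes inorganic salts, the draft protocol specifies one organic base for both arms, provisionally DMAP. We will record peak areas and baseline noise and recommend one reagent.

Each peak area reflects how much estradiol becomes derivative and how well that derivative is detected, so it depends on the reaction conditions as well as the label. For unknown reasons, DMAP alone lowers the signal relative to carbonate by about a third with dansyl chloride and by more than half with pyridine-3-sulfonyl chloride. Using it throughout would therefore handicap the two arms unequally and could change their ranking.

Both arms will instead use quinuclidine, which roughly reproduces the carbonate signal with either reagent. DMAP would be preferred only if we added an arm for the aryl fluoride MPDNP-F, where it is slightly better.

Dried standards will be mixed with 20 µL of reagent (2 mg/mL) and 20 µL of quinuclidine (1 mg/mL) in acetonitrile, heated at 60 °C for 15 minutes, and evaporated. The pyridine arm will then be methylated. Residues will be dissolved in 40 µL of mobile phase for 10 µL injections.

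Because isotope ratios conceal signal loss, we will derive limits from absolute signal and noise, and recommend the reagent with the lower limit under quinuclidine.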